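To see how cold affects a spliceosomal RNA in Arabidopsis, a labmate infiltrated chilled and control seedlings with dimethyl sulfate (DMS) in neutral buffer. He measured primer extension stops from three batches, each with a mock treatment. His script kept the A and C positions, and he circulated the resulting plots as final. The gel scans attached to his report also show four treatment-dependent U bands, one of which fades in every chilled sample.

Filtering down to A and C is nearly everyone's first move, and it suits the input to a folding program. Applied to the whole report, however, it hides four reproducible signals and a possible cold response.

He should restore all G and U stops that consistently exceed the mock lanes and plot them in their own color. The four uridines are candidate pseudouridines, since that modification appears to increase DMS reactivity. This idea has narrow, mixed support and may not carry over to plants, so he needs his own test.

After consulting known modification sites, he should take RNA from seedlings at both temperatures without DMS, react it with the carbodiimide CMCT, and reverse the ordinary G and U adducts in alkali. Persistent stops, absent when CMCT is omitted, indicate pseudouridine.

For the fading band, a 1.5-fold change averaged over the three batches is a conventional threshold. If its CMCT stop also fades, modification may have decreased. If that stop holds steady, shielding is more plausible, although this would not prove direct protein contact.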